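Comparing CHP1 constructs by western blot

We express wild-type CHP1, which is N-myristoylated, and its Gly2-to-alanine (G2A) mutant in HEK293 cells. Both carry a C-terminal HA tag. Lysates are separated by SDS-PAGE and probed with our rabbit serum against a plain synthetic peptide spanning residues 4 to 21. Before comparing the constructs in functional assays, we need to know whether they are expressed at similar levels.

1. Judge expression with anti-HA. The peptide serum may give a weak or absent wild-type band because myristate can block recognition of nearby residues. Denaturation, a polyclonal serum and an immunogen lacking Gly2 do not rule this out.
2. Prepare wild-type and G2A standards to test the serum, since the evidence for masking is thin and sera may differ. Confirm by intact mass that the wild type is fully modified, at 210 Da above its unmodified mass.
3. Probe dilutions of both with each antibody. Strong HA signal with weak serum signal points to masking, because poor loading would weaken both.
4. Within the linear range, divide serum signal by HA signal and normalize to G2A, which cancels differences in amount. Call this r for the modified standard and R for a sample.
5. If r is near one, use the serum for total CHP1. If it is near zero, the serum reports unmodified CHP1, whose fraction is (R − r)/(1 − r). Check this with known mixtures, because it assumes that signals add linearly.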